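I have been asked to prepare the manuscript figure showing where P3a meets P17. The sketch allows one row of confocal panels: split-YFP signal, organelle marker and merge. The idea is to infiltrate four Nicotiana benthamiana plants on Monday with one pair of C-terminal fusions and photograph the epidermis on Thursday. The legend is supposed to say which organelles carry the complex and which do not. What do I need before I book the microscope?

I need more rows. P3a carrying cYFP gives a complex on mitochondria and plastids, whereas P3a carrying nYFP gives plastids alone. Either row would look convincing, and they would have different legends. The nYFP fragment probably blocks the tail that P3a needs for mitochondrial targeting.

The words "which do not" also commit me to tagging both ends. Even the P3a homodimer changes address, from mitochondria with N-terminal tags to the endoplasmic reticulum with C-terminal ones. So I want each fragment on each end of P3a, matched with complementary P17, plus P3a alone with a whole fluorescent protein at either end.

For Monday, I'll mix the split-YFP strains equally to a total OD600 of 0.3 and run the whole-protein fusions at several densities. I'll include negative controls and markers for all three organelles. On Thursday, I'll pick live cells before opening the merge, so that overlap can't steer me.

I'll redraw the figure with the reciprocal pairings adjacent, label any site unique to one configuration as provisional, and leave exclusions out of the legend until both ends are imaged.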